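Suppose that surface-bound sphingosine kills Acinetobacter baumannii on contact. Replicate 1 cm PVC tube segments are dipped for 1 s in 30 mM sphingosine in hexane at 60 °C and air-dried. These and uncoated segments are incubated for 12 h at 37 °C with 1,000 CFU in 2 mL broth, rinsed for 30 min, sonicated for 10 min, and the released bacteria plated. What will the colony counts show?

The count reflects bacteria that attach, survive the incubation and rinse, and remain viable through recovery. The inoculum can multiply by many orders of magnitude in 12 hours, so uncoated PVC should acquire a substantial adherent population. On coated PVC, given contact killing, early arrivals die before founding microcolonies.

One concern is that only the coated segments meet hot hexane, which can extract plasticiser and alter the surface. To explain a large reduction, however, a one-second dip would have to make PVC strongly antibacterial or non-adhesive. Hexane is very volatile and should leave a negligible residue after thorough drying, while such brief extraction should change attachment only modestly. A hexane-only dip would confirm this, but is unlikely to alter the outcome.

A second concern is that bacteria surviving in the broth could keep arriving and eventually settle on a layer of dead cells. This would have to mask most of the coating to erase the difference. A retained film of a few microlitres at 30 mM deposits roughly 100 nmol, far more than a monolayer, and the broth becomes dense only late in the incubation. Some survivors on fouled or poorly coated patches are therefore more likely than complete loss of protection.

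Finally, sonication could release sphingosine and kill bacteria during recovery. This could exaggerate the reduction, depending on the recovery volume, but could not reverse it. A spiked recovery check would be needed before assigning an exact figure to killing on the surface.

The coated segments should therefore yield far fewer colonies than the uncoated ones, plausibly by orders of magnitude and perhaps near the detection limit. The surrounding broth may still become turbid, since contact killing need not reach bacteria that remain suspended.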